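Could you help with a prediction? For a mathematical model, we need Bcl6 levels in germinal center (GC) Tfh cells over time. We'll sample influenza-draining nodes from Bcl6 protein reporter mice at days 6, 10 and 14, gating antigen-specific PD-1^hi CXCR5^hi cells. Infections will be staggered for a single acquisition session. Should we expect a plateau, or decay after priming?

Day-to-day instrument drift is the usual concern, but your single session takes care of it.

What catches my eye is that one definition must identify the same cell type throughout a changing tissue. Markers are often shared with populations absent from the original validation. A genetic label for blood vessel lining, for instance, also marks the placental tissue facing maternal blood, probably because both express the gene driving it, and so exaggerates the fetal vasculature.

Your unfamiliar territory is day 6. GCs start after day 7 and peak near day 14, but the gate can fill beforehand with cells whose Bcl6 only matches that of intermediate PD-1+ CXCR5+ cells. Your model would introduce GC-Tfh cells too early, with too little Bcl6.

Expect a large rise within the gate as GCs mature. Other groups' findings are mixed, so measure the fold change in a pilot. Keep boundaries fixed, and record mean Bcl6 fluorescence for naive, intermediate and high cells. At every time point, count GC B cells and look for GL7+ IgD-negative areas in sections. Enter a value as GC-Tfh only when GCs are present and it clearly exceeds the intermediate value.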